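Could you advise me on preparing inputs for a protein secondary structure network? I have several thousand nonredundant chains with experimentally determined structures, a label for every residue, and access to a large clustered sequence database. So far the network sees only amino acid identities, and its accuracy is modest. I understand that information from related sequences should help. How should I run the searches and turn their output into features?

The standard recipe takes the last profile from three PSI-BLAST rounds and applies a sigmoid, but it discards the early profiles, which often predict structure better. Successive rounds pull in increasingly remote proteins whose local conformations may differ from your query's. Expect a gradual decline as you iterate further.

Use the first two profiles together instead, which may put you nearly two percentage points ahead.

1. Search whole sequences with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, and name an output with `-out_ascii_pssm`.
2. Permit thousands of hits. An inclusion E-value of 0.001 is a conventional place to start.
3. Concatenate the two 20-column log-odds blocks with your one-hot identities. Avoid the percentage columns, which can cost a couple of points.
4. Leave the values untransformed. The sigmoid compresses strong scores and seems to do slight harm.

Experience elsewhere is inconsistent, so verify this on your validation set. Over several seeds, compare the combined input with rounds 1, 2 and 3 separately, and try both scalings. Then evaluate once on chains below 25% identity to everything used for training or validation.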